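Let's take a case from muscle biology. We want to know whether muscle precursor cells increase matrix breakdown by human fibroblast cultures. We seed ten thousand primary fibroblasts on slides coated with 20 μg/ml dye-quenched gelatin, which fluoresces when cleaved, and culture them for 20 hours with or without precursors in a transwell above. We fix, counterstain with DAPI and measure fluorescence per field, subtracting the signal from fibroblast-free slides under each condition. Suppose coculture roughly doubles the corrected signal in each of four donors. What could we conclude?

Fluorescence per field reflects accumulated gelatin cleavage, so the comparison depends on what else changes when precursors are added.

One possibility is fibroblast number. To explain a doubled signal alone, coculture would need to maintain about twice as many cells on average over the incubation. Starting from equal seeding, even one extra division by 20 hours would raise that average by only about 45 percent. Freshly plated primary fibroblasts usually lag and then take roughly a day or more to divide, so the real difference should be much smaller. The DAPI images allow a direct count, which would also reveal differences in attachment or survival. Extra cells would in any case still mean more breakdown by the culture.

The other concern is whether the background cancels. Precursors can release proteases that cross the transwell, but the fibroblast-free slide with precursors above captures that contribution, along with medium effects and spontaneous dequenching. The subtraction would miss an interaction, such as fibroblasts activating a precursor-derived proenzyme or stimulating its release. However, soluble enzyme is diluted through the well, while fibroblasts sit directly on the substrate, making them the likelier source. Such cooperation would also be real fibroblast-dependent breakdown.

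The supported conclusion is that muscle precursors, acting through diffusible factors, roughly double gelatin degradation by these fibroblast cultures across the four donors. Proliferation is unlikely to account for much of this, and similar nuclear counts would confirm greater activity per cell. The assay does not identify the protease or establish breakdown of intact fibrillar collagen.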